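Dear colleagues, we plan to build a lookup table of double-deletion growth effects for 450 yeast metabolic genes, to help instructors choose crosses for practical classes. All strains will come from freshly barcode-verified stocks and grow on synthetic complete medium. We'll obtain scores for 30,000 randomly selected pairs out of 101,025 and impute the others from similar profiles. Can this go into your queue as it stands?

Mislabeled strains are what most people fear in a collection this size, but your barcode verification covers that.

What caught our attention is that each profile gets its own small, random set of observations and must then be matched against the others. Two sparse sets picked independently seldom coincide, so most of the data contribute nothing to any given match.

Each of your genes would have about 133 scores, but would share only about 40 partners with another gene. That probably adds noise to the choice of neighbors, and instructors could be sent to crosses that show none of the predicted effect.

When no more than half the pairs are measured, crossing a random reference panel against the whole set can yield better predictions. Experience elsewhere is mixed, so please check before we book you in. Take a comparable dense map, hide 70% repeatedly in each pattern, and run your own imputation on both.

If the panel is more accurate, send us 70 randomly drawn genes to cross with every other gene, panel members included. Those 29,015 pairs lift the overlap to 70. Add 985 random pairs among the other 380 genes, keep their scores out of all similarities and features, and use them to measure how reliable the table is.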